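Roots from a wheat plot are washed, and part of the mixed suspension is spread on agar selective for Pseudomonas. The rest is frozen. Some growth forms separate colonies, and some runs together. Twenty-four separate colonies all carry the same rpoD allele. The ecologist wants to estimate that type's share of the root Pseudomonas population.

Let type i have frequency fᵢ, and let sᵢ be its chance per cell of yielding a pickable colony. Its expected share of picks is

cᵢ = fᵢsᵢ / Σ fⱼsⱼ.

Twenty-four matches limit the other types' combined c to 1 − 0.05^(1/24), about 12%, with 95% confidence. They cannot limit f, because s is unknown. A type growing only as a smear has s near zero however common it is, so additional picks do not help.

We therefore need measurements that bypass s. DNA from the bead-beaten frozen suspension avoids culture, while DNA from a whole-plate sweep, smears included, avoids only picking. Amplify rpoD from both in triplicate with a high-fidelity polymerase and blanks, sequence deeply, filter exact variants and equalise depth.

Direct proportions pᵢ estimate abundance, sweep proportions qᵢ show what grew, and 1 − Σ min(pᵢ, qᵢ) measures their difference. A known mixture checks PCR bias.

This concern comes from limited Campylobacter evidence. To test it on roots, calculate (1 − pᵢ)^24 for each unpicked type. Tiny values signal systematic disagreement.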